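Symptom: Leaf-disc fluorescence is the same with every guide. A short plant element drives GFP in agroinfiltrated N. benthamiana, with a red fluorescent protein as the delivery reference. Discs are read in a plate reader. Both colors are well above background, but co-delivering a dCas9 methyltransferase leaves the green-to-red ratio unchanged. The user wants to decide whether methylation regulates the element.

Possible cause: The plant may have methylated the element before the editor could make a difference. Normalizing to red corrects for delivery but cannot reveal this. The explanation rests on sparse, indirect evidence, and a weak enzyme can give the same symptom.

Remedy: The essential change is to test the removal of methylation.

1. Confirm that the element sits upstream of a minimal promoter. Prepare a minimal-promoter-only reporter and one with a known methylation-independent element. Both should be unresponsive.

2. Assign central and terminal guides to separate patches. Editing appears local, so an end guide can miss the relevant sites.

3. Combine every guide, including a scrambled control, with each of dCas9-TET1 (human catalytic domain), dCas9 with dead TET1, and unfused dCas9. Retain the methyltransferase and add its dead version, because some elements may stay unmethylated.

4. Punch the discs to be compared from the same leaf. Using background-corrected green-to-red values, compute R = (targeting/scrambled, active TET1) ÷ (targeting/scrambled, dead TET1). Test whether log R differs from zero, with plants as replicates.

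5. Read R < 1 as support by methylation and R > 1 as repression. Swap these readings for the methyltransferase. Treat a matching change with dead or unfused protein as a likely binding artifact.

6. Bisulfite sequence the reporter from scrambled and targeted tissue. Rely on TET1 when starting methylation is high and on the methyltransferase when it is low. Record flat fluorescence as inconclusive unless methylation moved.

7. If there is no room for more methylation, switch to Saccharomyces cerevisiae, which does not methylate its DNA. Integrate the element upstream of an aureobasidin A resistance gene and express dCas9 fused to the CG methyltransferase MQ1(Q147L). Compare growth on the drug with targeting and scrambled guides in eight or more colonies, and confirm that methylation inhibitors undo any effect. Plant regulators are absent, so a negative leaves the plant question open.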